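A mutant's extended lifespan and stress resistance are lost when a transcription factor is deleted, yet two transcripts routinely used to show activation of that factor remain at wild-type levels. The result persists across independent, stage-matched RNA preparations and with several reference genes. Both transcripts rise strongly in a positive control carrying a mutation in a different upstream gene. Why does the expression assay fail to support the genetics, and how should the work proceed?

Most likely, the two transcripts don't report what the factor does in this mutant. Different upstream signals can direct one factor to different targets. In worms, daf-10 sensory mutants largely need DAF-16 for longevity, yet as young adults mainly lower its repressed targets without inducing the standard reporters sod-3 and mtl-1. The positive control shows that the assay works, but validates those markers only for its own route of activation.

Alternatively, activation may be confined to one tissue, age or stress condition, and be missed in bulk RNA. The factor could also be permissive, with basal activity required but never increased, because deletion establishes a requirement without demonstrating activation.

I would first compare survival in wild type, the mutant, the deletion and the double mutant, testing for an interaction to check that the deletion isn't simply making everything sick. Then image an endogenously tagged factor and a target reporter across tissues and ages, with and without stress. Score promptly, since handling can itself drive nuclear entry. In parallel, run RNA-seq on all four genotypes with about four replicates each. Score induced and repressed targets separately, since activation may show mainly as a fall in the latter.

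Targets often have other regulators, so attribute a change to the factor only if it shrinks in the deletion background, with a significant interaction. Such changes identify better markers, which you can knock down or restore to test their contribution. A local signal calls for tissue-specific depletion and rescue. If neither appears, and adult-only depletion still removes the benefit, favour a permissive role and look for a parallel pathway among the factor-independent changes.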